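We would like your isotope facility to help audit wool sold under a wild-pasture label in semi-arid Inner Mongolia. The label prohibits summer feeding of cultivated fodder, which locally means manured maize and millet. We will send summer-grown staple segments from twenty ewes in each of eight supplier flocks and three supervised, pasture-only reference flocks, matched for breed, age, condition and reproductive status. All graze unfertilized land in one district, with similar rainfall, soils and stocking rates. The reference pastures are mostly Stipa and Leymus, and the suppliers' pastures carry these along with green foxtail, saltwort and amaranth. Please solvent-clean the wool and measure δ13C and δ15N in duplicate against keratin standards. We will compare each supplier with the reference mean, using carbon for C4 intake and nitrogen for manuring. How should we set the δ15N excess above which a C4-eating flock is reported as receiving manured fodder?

The plant list is what gives me pause. Stipa and Leymus are C3 grasses, while green foxtail, saltwort and amaranth are C4, so an honest supplier's wool can already look as though the ewes ate maize or millet. That leaves nitrogen to carry the whole accusation, and it can do so only if those wild plants resemble the reference grasses in δ15N.

I doubt that they do, though results differ between labs on whether wild C4 plants are higher in δ15N than neighboring C3 plants. Saltwort and amaranth tend to grow on disturbed, saline or nitrate-rich patches, including places where livestock gather. Ammonia loss and other nitrogen losses can leave such patches enriched in the heavy isotope without anyone applying fertilizer. These plants also depend little on mycorrhizal fungi and may draw on different nitrogen pools from perennial grasses. I would therefore expect that ewes eating them could show higher δ13C and higher δ15N together, exactly the pattern you intend to report. Their protein content could also alter the offset between diet and wool. I can't predict the size of these effects, but they could plausibly rival a manuring signal, which itself varies with how the crop was grown.

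Your matching makes several other explanations unlikely. Similar rainfall, soils and stocking limit broad shifts in the nitrogen baseline, matching condition and reproductive status limits physiological effects, and summer segments should largely exclude winter feed. None of that makes the plants within a pasture isotopically alike. Twenty ewes and duplicate measurements will give a precise flock mean, but a botanical offset would be shared by the whole flock and would simply become more statistically convincing.

So I would not set a reporting threshold against these three reference flocks, and I am confident that doing so would risk accusing compliant suppliers. I would first obtain summer wool from supervised, pasture-only ewes grazing the suppliers' own vegetation, covering a comparable range of C4 intake. The threshold would then be an upper prediction limit for a compliant flock's δ15N at its measured δ13C, with flocks as the replicates. Alongside that wool, send us the wild C4 plants and local manured fodder. If their values overlap, these two isotopes are unlikely to support any cutoff, and the finding should read as C4 intake of undetermined origin.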